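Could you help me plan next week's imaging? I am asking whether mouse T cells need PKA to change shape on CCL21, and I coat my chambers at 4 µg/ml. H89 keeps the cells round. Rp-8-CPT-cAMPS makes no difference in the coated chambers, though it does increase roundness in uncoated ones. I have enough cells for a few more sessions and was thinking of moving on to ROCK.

Spend the first session comparing 4 and 1 µg/ml coatings at your present antagonist concentration. Rp compounds compete with cAMP, so one that acts only at rest may be overwhelmed during strong stimulation. Make sure vehicle cells still deform, and measure changes against matching uncoated controls. If inhibition appears, confirm with Ht31, which disrupts PKA anchoring, and report both coatings.

Also image cAMP after adding soluble CCL21. Gi signaling does not exclude an increase: CXCL12 triggers a prompt, partly calcium-dependent one in CEM cells. Whether your system behaves similarly needs checking before you switch to ROCK.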